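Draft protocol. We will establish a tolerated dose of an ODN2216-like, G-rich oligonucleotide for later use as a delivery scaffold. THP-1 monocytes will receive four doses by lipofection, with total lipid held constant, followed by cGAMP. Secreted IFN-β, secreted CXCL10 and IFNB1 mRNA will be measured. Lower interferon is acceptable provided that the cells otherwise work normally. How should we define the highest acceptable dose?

Comments. Rising lipid toxicity would be the usual worry in a titration, but every dose here receives the same amount of lipid.

What needs thought is how "otherwise normally" will be judged, since the convenient choice is whichever other product is already being assayed. A general failure of synthesis can leave a few products untouched. A limit based on one of those is too generous, because the indicator holds steady after the harm has begun. Using CXCL10 here could approve a damaging dose and carry it into every later delivery experiment.

Transfected DNA of this kind can shut down global translation in THP-1 cells, nearly abolishing interferon while CXCL10 continues to be made. Normal CXCL10 must therefore not count as a pass, and interferon falling without its mRNA calls for direct measurement of translation.

1. At each dose, include an equal mass of a control with its terminal guanines changed to thymines. Keep untreated wells too, and measure viability throughout.
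2. At about six hours, pulse with 1 µg/ml puromycin for ten minutes. Immunoblot for puromycin and compare with total protein staining.
3. At the candidate dose and the next above, profile polysomes on 10–50% sucrose at eight hours. Measure IFNB1 and CXCL10 in four equally spiked fractions, since puromycin cannot distinguish transcripts.
4. Accept only a dose that preserves both viability and global translation relative to the controls.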